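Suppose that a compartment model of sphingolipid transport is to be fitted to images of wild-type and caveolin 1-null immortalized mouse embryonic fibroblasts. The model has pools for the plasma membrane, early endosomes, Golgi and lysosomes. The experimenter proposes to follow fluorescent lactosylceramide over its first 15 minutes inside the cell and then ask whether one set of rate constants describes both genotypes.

Early measurements constrain slow steps poorly. In some fibroblasts of this type, the genotypes match at 15 minutes, yet hours of loading leave the null cells with lipid accumulated in late endosomes or lysosomes. Because laboratories report differing outcomes, measure this before building it into a model.

Supply 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, wash, and chase for 1 hour. Record the fraction of signal overlapping LysoTracker, retaining the early series as a control. Fit both time scales together, and accept shared constants only if they describe both.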